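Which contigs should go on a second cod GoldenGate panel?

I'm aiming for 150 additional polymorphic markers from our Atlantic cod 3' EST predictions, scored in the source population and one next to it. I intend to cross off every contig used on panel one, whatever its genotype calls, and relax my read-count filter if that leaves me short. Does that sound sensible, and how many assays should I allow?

Before relaxing the filter, bring back the contigs whose assays failed. A different SNP on one of those fails slightly more often than usual, yet still becomes a polymorphic marker about half the time, much like a SNP on a fresh contig. Crossing them off discards some of your best options.

Contigs that came out monomorphic are the weaker bet, at about one marker in three assays. It could be that the same erroneous reads or rare haplotype underlie several of their predictions, or just that they have few reads. Neither explanation is proven, and you don't need one to use the ranking. The evidence is narrow, but it covers your sort of cod panel.

Hold your filter at four or more reads and a minor allele frequency above 25%. Then pool fresh and failed contigs on equal terms and allow about 300 assays for your 150 markers. Anything hand-picked by annotation needs nearer four assays per marker. If the pool runs dry, add three assays from monomorphic contigs for each marker still missing.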